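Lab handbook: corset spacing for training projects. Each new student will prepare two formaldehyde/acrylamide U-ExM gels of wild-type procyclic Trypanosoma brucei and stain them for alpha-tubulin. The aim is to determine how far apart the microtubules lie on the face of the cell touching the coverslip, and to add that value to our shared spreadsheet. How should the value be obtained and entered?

Most people would first multiply the electron microscopy spacing by the gel factor and hunt nearby. That can miss the peak, because this spacing runs about a quarter above the prediction even while cell length and axoneme diameter track the gel.

1. Measure each gel's factor, so that readers can interpret your value.
2. Take confocal stacks, initially with 50–100 nm pixels and 100 nm z-steps, to sample the stripes finely.
3. Average-project about ten patches parallel to the image plane, since tilt distorts spacing.
4. Inspect each whole Fourier spectrum and choose the strongest periodic band. Searching broadly is essential, because it keeps your expectation from deciding the answer.
5. Take the reciprocal of the band's frequency to get the period.
6. Back-transform the band and the remainder separately to confirm the peak. Only the band should restore most of the pattern.
7. Centre any automated window on that band, so that it contains the real signal.
8. Because native distances need an independent corset reference, enter the expanded period and the gel factor in the spreadsheet.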